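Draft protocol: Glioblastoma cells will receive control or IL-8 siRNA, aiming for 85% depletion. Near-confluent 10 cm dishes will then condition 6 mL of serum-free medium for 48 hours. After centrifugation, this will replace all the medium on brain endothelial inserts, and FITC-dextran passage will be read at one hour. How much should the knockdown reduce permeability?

Comments: The draft measures an incomplete loss under only the most favourable conditions for a response. If a small share of the activity is enough, the rest can disappear unnoticed. Plasmid inheritance shows a similar pattern, for unknown reasons: weakened segregation proteins can seem nearly normal when encoded next to their DNA site, but fail when supplied from a second plasmid.

Your lenient condition is undiluted medium. The remaining 15% of IL-8, with other secreted factors, is probably enough to saturate the response. Permeability may fall little or not at all, wrongly suggesting that IL-8 is uninvolved. Medium this potent should be compared at a submaximal dose:

1. Confirm depletion by ELISA.
2. Measure permeability with control medium neat and at 1:5, 1:20, 1:50 and 1:100, extending the series if necessary.
3. Select a dilution just below the plateau and well above baseline, looking first near 1:20.
4. Dilute control and knockdown media equally in serum-free medium, and keep that dilution for all replicates.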